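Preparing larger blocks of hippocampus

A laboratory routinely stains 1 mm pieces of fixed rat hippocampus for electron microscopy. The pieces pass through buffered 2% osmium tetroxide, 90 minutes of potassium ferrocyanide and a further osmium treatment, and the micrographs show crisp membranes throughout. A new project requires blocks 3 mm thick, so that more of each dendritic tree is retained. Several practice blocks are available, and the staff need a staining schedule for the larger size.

Contrast in such micrographs arises from metal that diffuses into the block and remains there through processing. Osmium penetration roughly obeys t₂ = t₁(x₂/x₁)², where t is time and x is depth, so tripling the depth takes about nine times as long.

It is tempting to multiply every bath by nine. Ferrocyanide, however, can remove deposited osmium, depleting the exterior while the interior still awaits treatment. Very prolonged exposure at room temperature can make tissue fall apart, whereas keeping the original 90 minutes risks a gradient.

No universal limit exists. Some laboratories report damage after about 12 hours, yet 17–22 hours at room temperature with subsequent osmium can give excellent 2 mm brain blocks. The discrepancy is unexplained, and evidence on when damage begins is sparse. Use a protocol validated for the specimen, in its entirety, or proceed as follows.

1. Osmicate the practice blocks, and cut one open to verify that the centre has blackened.
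2. Place the others in buffered 2.5% potassium ferrocyanide at room temperature. Reasonable trial durations are 90 minutes and 6, 12, 18 and 24 hours.
3. If X-ray imaging is available, secure one block in a sealed vial of the solution and record a projection about every minute. Correct for illumination and bath background, and plot absorption against depth and time.
4. Measure that block's height as well. Shrinkage of 2% in each dimension raises density by about 6% with no gain of metal.
5. Finish all blocks identically, including the further osmium.
6. Examine edge and core in the electron microscope. This is the deciding step, since X-ray density does not establish membrane contrast. Pallor at the rim or around vessels, or a crumbling surface, suggests overexposure. A faint core suggests insufficient time.
7. Adopt the shortest duration that gives adequate contrast throughout the region to be studied.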